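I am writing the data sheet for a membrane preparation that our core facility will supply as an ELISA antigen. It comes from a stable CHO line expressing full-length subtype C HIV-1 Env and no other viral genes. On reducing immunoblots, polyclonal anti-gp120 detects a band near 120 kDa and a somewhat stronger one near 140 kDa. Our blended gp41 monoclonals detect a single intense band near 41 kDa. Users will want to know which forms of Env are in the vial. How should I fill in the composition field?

Enter "gp120, gp41 and putative uncleaved gp160" until you have identified the slower band. Free gp41 shows that some cleavage occurred, but its intense staining does not show that your blend can see precursor. Such blends can miss gp160, which may migrate near 140 kDa despite its name. Listing that band as a gp120 glycoform could misidentify the main Env species in your product.

The most valuable experiment is a duplicate blot with an antibody to gp41's membrane-proximal external region, or MPER. Check your Env sequence first. The usual choice is 2F5 at 2 µg/ml, but subtype C often lacks its epitope, so you may need to titrate another, such as 4E10. Run parental CHO membranes alongside, plus a comparable load of known gp160 bearing the epitope. Even a weak specific signal at 140 kDa, with none at 120 kDa, favors precursor. Disregard a negative result unless the gp160 standard appears.

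Next, treat denatured, reduced membranes with PNGase F and blot for gp120. Make sure that more enzyme or time causes no further shift. Glycoforms of gp120 should collapse to about 60 kDa, while an additional product around 90 kDa indicates precursor. Endo H is unsuitable because both proteins can end up around 90 kDa.

Then probe with the lectins GNA and AAL at about 2 µg/ml, immunoprecipitating Env first because membranes contain many glycoproteins. A GNA preference for the upper band fits immature precursor glycans. AAL often prefers the lower band, although it can bind both. These results are only corroboration.

If the tests point to precursor, list a mixture and give the cleaved share as lower/(lower + upper), using only anti-gp120 signals that are unsaturated and corrected for background. Mark it approximate, since shedding, transfer and antibody binding affect it. Evidence for this gap in gp41 detection is limited and comes from particles, so let these controls decide whether it applies to your membranes.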